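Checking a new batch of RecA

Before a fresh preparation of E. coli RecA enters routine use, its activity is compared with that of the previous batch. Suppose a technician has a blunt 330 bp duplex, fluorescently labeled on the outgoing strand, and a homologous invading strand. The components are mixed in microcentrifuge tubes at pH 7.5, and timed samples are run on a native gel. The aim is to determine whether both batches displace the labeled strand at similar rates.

Target ends become a concern in force-free tethered particle assays, where short, immobilized blunt duplexes give almost no exchange at this pH. Those assays call for an anchored strand with 35–40 exposed nucleotides at each end, complementary to the invader. The technician's DNA is free in solution, however, and blunt duplexes react in bulk. The existing substrate and the standard gel assay are therefore appropriate.

Preform filaments with each batch at the same protein concentration, supplying ATP and a regenerating system. Start the reactions by adding duplex. Stop each sample with SDS and proteinase K, then separate the displaced strand from the starting duplex by electrophoresis. Include the labeled strand alone as a marker and a reaction without RecA as a blank.

For each lane, divide the displaced-strand signal by the sum of the displaced-strand and duplex signals, and subtract the corresponding blank value. Plot this fraction against time. Compare the initial slopes and plateaus of the two batches, using replicate reactions to judge whether any difference exceeds ordinary variation.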